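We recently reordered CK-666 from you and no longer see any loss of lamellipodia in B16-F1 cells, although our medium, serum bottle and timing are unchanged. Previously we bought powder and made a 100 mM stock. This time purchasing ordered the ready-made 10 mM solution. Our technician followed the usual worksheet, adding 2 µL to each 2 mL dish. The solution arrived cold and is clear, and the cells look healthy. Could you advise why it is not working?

The most likely explanation is that the cells are receiving one tenth of the previous dose. Adding 2 µL of your 100 mM stock to 2 mL gave 100 µM, whereas the same volume of the 10 mM solution gives 10 µM, which is generally too little to remove lamellipodia. Nothing you describe suggests that the solution has deteriorated.

1. Add 20 µL of the 10 mM solution to 1.98 mL of warm medium, mix well and use this to replace the medium in the dish. This restores 100 µM.
2. Match the vehicle control. Assuming the label lists DMSO as the solvent, the final concentration rises from 0.1% to 1%, so check that this alone leaves lamellipodia intact.
3. Update the worksheet to show the stock and final concentrations beside the volume, and store the solution in small aliquots as directed on the label.

To confirm, compare dishes given 2 µL of stock, 20 µL of stock and 20 µL of DMSO, using your usual timing. If 1% DMSO affects your cells, or you plan long treatments, return to powder and a 100 mM stock. Should lamellipodia persist at 100 µM, please send us the lot number and images of treated and control cells so that we can investigate.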